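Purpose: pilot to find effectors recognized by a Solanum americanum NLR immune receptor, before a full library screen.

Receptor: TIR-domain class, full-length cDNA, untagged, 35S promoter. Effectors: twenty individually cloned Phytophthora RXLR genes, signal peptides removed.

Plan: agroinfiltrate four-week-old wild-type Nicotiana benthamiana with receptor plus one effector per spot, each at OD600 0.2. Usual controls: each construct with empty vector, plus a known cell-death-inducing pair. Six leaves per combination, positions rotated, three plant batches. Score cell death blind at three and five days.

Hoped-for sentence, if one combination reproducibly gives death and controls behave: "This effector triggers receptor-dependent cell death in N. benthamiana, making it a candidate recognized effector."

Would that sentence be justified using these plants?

Your plants supply the receptor's signalling partners as well as a place to express it, so the first question is whether they have the right ones. TIR-domain receptors need EDS1 and downstream helpers, chiefly NRG1 for cell death, and wild-type N. benthamiana has that pathway. A missing Solanum-specific partner could cost you a hit, but your sentence only concerns a positive result.

The plants also carry their own immune receptors, which might recognize an RXLR effector, and some effectors are toxic by themselves. Either would show in your effector plus empty vector spots. Likewise, 35S expression can make a TIR receptor autoactive, which the receptor plus empty vector would reveal.

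Agrobacterium provokes defence responses as well as delivering DNA, but a combined OD600 of 0.4 is modest, and the empty vector partners expose the controls to the bacteria too. Leaf position, batch variation and subjective scoring are covered by rotation, three batches and blinding. Removing the signal peptides keeps the effectors inside the cell with the receptor, and the receptor has no tag to disturb it.

The remaining possibility is that an effector acts indirectly, perhaps by raising receptor abundance or altering a host protein that the receptor monitors. That would matter if you claimed direct binding or established recognition. Death would still depend on adding the receptor, however, and the word "candidate" leaves the mechanism open. You also restrict the claim to N. benthamiana and say nothing about disease resistance.

So yes, if one combination reproducibly gives death and the controls behave, your sentence is justified in these plants. Run the pilot as planned.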